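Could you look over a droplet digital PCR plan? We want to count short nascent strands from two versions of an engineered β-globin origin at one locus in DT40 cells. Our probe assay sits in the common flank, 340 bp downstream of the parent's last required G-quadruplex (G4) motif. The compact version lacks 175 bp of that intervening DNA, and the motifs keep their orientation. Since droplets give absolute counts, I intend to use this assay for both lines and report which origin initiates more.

Design a second assay for the compact origin, about 175 bp further into the flank, so that both lines are measured roughly 340 bp past the last required G4. Your present assay would sit only 165 bp from that motif after the deletion. Droplets count the molecules that contain a target, and an absolute count still depends on where that target lies.

In nascent strand qPCR of a shortened β-globin origin at one DT40 locus, measuring less than 200 bp closer roughly doubles the signal. Matching the distance removes most of the apparent gain. That size isn't established for your droplet setup, so don't simply halve your counts.

Confirm the distances on the edited sequence, counting 3′ along the G-rich strand to the same amplicon landmark. Calibrate each assay on genomic DNA from its corresponding line. Then run both on one nascent strand preparation from the compact origin. A gap beyond replicate scatter means that assay choice affects your comparison.

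Report the parent with the existing assay and the compact origin with the new one.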